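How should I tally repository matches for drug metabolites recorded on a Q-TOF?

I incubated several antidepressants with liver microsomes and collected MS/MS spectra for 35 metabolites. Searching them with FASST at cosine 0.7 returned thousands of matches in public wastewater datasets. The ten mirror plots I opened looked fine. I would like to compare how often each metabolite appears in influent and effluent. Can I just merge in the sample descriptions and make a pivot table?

Best answer: Rescore every hit first. FASST compares simplified spectra, so its score only nominates candidates. Most could fail on the original data, and ten mirror plots cannot weed them out.

Fetch each raw spectrum by its universal spectrum identifier, setting aside any you cannot get. Pair its peaks one-to-one with your query's within 0.02 Da. Using consistently scaled intensities, compute Σ(aᵢbᵢ)/√(Σa² × Σb²), with paired peaks on top and all peaks underneath. Keep scores above 0.7 with at least three matched ions, check each metabolite's losses, and build your pivot table from the survivors.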